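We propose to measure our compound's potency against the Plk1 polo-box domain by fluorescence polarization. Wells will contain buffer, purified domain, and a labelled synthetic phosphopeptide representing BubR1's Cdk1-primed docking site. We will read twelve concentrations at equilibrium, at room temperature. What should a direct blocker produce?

Review: Attributing an entire signal loss to one action overstates it whenever the inhibitor also suppresses a supporting process. In mitotic cells, BubR1 co-precipitation can drop by a third to over half without competition, probably because Plk1 inhibition reduces Cdk1 priming. Reports conflict, so check any later cellular claim using phosphorylated PBIP1 and compound-resistant bait.

That route requires enzymes adding and removing phosphate. Here the phosphate is installed during synthesis, and the wells contain neither kinase nor phosphatase, so the supply of docking sites is fixed. A direct blocker should lower polarization toward the free-peptide value as its concentration rises. Proceed as written, and fit the curve for half-maximal inhibition.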